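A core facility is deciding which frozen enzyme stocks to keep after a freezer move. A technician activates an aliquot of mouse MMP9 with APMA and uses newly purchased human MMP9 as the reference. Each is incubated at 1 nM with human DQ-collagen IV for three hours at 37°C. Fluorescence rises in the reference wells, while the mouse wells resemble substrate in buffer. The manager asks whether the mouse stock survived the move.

1. Does this result show that the stock is damaged?

No. Even healthy mouse MMP9 is expected to look blank on human collagen IV at this concentration, although the evidence is limited.

2. How should the technician test it?

Run 1 nM mouse and 0.25 nM human enzyme on 25 µg/ml DQ-gelatin for 30 minutes beside a no-enzyme blank, because both species cleave gelatin.

3. How is that test interpreted?

A rising mouse trace shows active enzyme and confines the failure to the collagen pairing. If only the human trace rises, investigate the mouse stock's activation or quality.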